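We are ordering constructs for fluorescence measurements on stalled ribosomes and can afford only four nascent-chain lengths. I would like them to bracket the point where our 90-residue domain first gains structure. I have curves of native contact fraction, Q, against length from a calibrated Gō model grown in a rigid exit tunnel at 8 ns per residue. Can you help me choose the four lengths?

Validate the curve before ordering. Growth that outruns diffusion along the tunnel can raise Q, apparently through crowding, and could make you choose constructs that are too short. Evidence is limited, so test your own model. Run 30 to 50 independent trajectories each at 8 and 80 ns per residue, comparing mean Q and its uncertainty at every length. If they differ, compare 80 with 800 ns, continuing until the profiles agree. Then choose one length before the converged curve rises, two within the rise and one beyond it, provided it rises before release.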